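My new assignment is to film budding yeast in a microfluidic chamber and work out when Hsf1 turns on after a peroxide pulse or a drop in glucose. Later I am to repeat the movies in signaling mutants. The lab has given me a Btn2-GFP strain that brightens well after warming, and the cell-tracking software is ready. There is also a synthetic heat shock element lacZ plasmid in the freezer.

The natural first move is to film Btn2-GFP and verify whatever lights up with lacZ. That could leave me with nothing. Btn2-GFP may barely respond to peroxide, so that treatment would never reach verification. Starvation might show up on film and then fail with lacZ. Both reporters could pass a heat control throughout, and following single cells will not rescue a reporter that is not induced.

I will therefore make the lacZ strain now and challenge both types with both stresses, using parallel exponential cultures for the enzyme assay. Across several doses and times, I will divide treated signal by mock signal, giving the mocks the same medium switch. Reports from different groups conflict, and imaging may behave differently from blotting, so I must see for myself which pairings work.

Reproducible induction of either reporter earns a follow-up with its promoter's heat shock elements mutated. Each stress then keeps its responsive reporter for the mutant work, even if that takes peroxide off the microscope. If both stay flat, I will write "activation not detected."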